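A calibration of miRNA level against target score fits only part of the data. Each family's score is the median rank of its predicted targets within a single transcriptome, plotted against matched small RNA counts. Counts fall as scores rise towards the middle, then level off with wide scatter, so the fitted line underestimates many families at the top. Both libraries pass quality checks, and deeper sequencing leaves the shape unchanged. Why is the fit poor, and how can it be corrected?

You are fitting a straight line to a relationship with a floor. Abundant miRNAs push their targets down the ranking, but families with raised targets tend to be about as abundant as those in the middle, so the line keeps falling after counts have stopped. High scores may instead reflect which genes are in the set, often ones with long, GC-poor 3' UTRs.

- Fit log counts with a hinge, sloping up to a breakpoint and flat afterwards. Capping scores at the background median is the simplest version.
- Reduce gene set bias by scoring against random sets matched for 3' UTR length and GC content. If you have reference tissues, first centre each gene on its usual expression.

Check that residuals lose their trend in held-out families, and use a monotonic spline if they don't. Report families on the plateau as having no detectable repression, since their scores cannot predict abundance.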